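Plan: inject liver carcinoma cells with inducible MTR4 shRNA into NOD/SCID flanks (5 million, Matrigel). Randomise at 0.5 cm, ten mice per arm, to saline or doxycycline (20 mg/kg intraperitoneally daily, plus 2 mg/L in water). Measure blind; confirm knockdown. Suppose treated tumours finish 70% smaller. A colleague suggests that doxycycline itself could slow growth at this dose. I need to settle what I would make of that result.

Let's follow the doxycycline first. A 25 g mouse receives 0.5 mg by injection. Drinking roughly 4 mL daily adds only 0.008 mg, so the water is negligible as written. We should check whether 2 mg/mL, the usual concentration, was intended. The injected drug reaches the blood, where much binds protein, and is cleared with a half-life of a few hours. We can roughly expect peaks of several µg/mL, with lower free concentrations for most of the day.

Inside the tumour, some drug switches on the hairpin, while some can inhibit mitochondrial ribosomes or matrix metalloproteinases. Saline controls experience none of these actions, so the colleague's mechanism is real, and confirming knockdown does not separate them. However, strong direct growth inhibition generally takes sustained concentrations of several to tens of µg/mL, whereas induction needs far less. Our exposure favours induction, with a smaller direct effect possible.

Next we follow growth into the final volume. Finishing 70% smaller means losing about 1.7 doublings. If controls expand roughly tenfold, doxycycline alone would have to halve the growth rate throughout treatment. That would require an unusually sensitive line. Even if the drug alone reduced final size by 20%, the hairpin would still account for a reduction of about 62%, assuming the effects multiply.

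The last branch is the hairpin itself, which can silence transcripts besides MTR4. A strong off-target effect is less likely than the intended one, but a single sequence cannot exclude it.

We would read the result as good evidence that inducing MTR4 knockdown slows these tumours, with doxycycline alone unlikely to explain a reduction this large. We should not assign the entire 70% to MTR4. Inducible non-targeting tumours with and without the same regimen would measure the drug's share, and a second hairpin or rescue would secure the gene assignment.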